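Simplifying a medium can remove something that cells need, so that they seem incapable when they are merely undersupplied.

Corynebacterium lacking its lactate-forming enzyme grows poorly in oxygen-limited fermentors when urea is omitted. Urea restores growth, possibly because it supplies carbon dioxide, or because a strain making less acid otherwise gets less ammonia from pH control.

Cultured retinal pigment cells in plain buffer show no nitric oxide response to red light. Given pyruvate as fuel, they show a rising signal. The mechanism is unsettled, but again the recipe determines the apparent ability.

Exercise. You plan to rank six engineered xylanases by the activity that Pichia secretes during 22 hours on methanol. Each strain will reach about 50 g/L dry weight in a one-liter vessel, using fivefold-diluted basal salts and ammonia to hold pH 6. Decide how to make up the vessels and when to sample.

Solution. This recipe is also pared down. Fuel is provided, unlike in the retinal buffer, but nitrogen depends on acidity, as with Corynebacterium. A fifth of the phosphoric acid captures a fifth of the starting ammonium, so good variants could rank falsely low.

Pichia adds its own hazard: abrupt proteolysis, perhaps prompted by starvation, can destroy all secreted enzyme before a next-day sample. Later feeding cannot undo that. Give every vessel about 5 g/L ammonium chloride before setting the pH. Check ammonium and collect supernatant every few hours, and rank activities only where reducing gels show intact enzyme.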